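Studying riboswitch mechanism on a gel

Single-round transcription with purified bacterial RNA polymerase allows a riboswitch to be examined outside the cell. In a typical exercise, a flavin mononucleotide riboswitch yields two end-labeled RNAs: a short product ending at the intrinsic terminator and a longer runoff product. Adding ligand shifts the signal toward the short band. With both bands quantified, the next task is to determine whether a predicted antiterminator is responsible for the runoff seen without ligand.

Transposing the partners of terminator base pairs can remove antiterminator pairing, but a large block of changes may itself produce runoff. As few as four transposed pairs adjoining the loop can compromise a terminator whose complementarity, GC content, and U-tract are conserved. This figure derives from one terminator in cells, so establish the limit under your own reaction conditions.

Prepare templates that accumulate transpositions one pair at a time from either boundary of the shared segment, giving two series. For each template and the wild type, also prepare a version lacking the aptamer and upstream antiterminator strand. These truncated templates are what distinguish terminator damage from antitermination.

Transcribe everything under identical conditions, testing full templates with and without ligand. For end-labeled RNA, readthrough is runoff/(runoff + terminated), using background-corrected band intensities. Admit only mutants whose truncated templates behave like truncated wild type, judged against replicate error and the ligand effect.

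The model is supported when minimal admitted mutants from both series terminate regardless of ligand. Heavy runoff that persists after truncation indicates a defective terminator and leaves the model untested.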